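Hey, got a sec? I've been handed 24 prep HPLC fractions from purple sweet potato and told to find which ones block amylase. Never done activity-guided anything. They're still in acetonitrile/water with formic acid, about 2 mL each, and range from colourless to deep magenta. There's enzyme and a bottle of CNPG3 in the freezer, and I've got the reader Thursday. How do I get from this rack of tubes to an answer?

Sure. Dry them down, screen the same proportion of each, then retest the hits. Start drying before Thursday, because both acetonitrile and formic acid can give false inhibition.

- Dry 500 µL of each in a SpeedVac with little heat, alongside a mobile phase blank. Nitrogen followed by freeze-drying also works. Freeze the remainder in the dark.
- On Thursday, dissolve each in 10 µL DMSO plus 190 µL buffer (50 mM MOPS, pH 6.9, 50 mM NaCl, 1 mM calcium chloride).
- Find an enzyme dilution giving a straight rise of about 0.05 absorbance per minute.
- Mix 25 µL fraction with 50 µL enzyme, wait ten minutes at 37 °C, add 25 µL of 4 mM CNPG3, and read at 405 nm for ten minutes.
- Run duplicates and one enzyme-free colour blank per fraction. That leaves 24 wells for solvent controls, the dried blank, acarbose and the original extract, if available.

Subtract blank slopes, calculate inhibition against the solvent control, and plot it over the HPLC trace. Include the colourless fractions, as they may well be active. Retest the best at several dilutions, then send them for LC-MS.

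Keep magenta fractions that match or outrun the control. Some anthocyanin fractions can hide inhibition, possibly by intensifying the yellow product's colour, which enzyme-free blanks would miss. Sweet potato may not, so compare chloronitrophenol standard slopes with and without those fractions. Before calling them inactive, check rates non-optically, for example by single-injection calorimetry.

If everything inhibits, check pH and dilute tenfold. If nothing does but acarbose works, concentrate more and test a pool, since activity can be spread across fractions. Watch that the extra pigment doesn't swamp the reading.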